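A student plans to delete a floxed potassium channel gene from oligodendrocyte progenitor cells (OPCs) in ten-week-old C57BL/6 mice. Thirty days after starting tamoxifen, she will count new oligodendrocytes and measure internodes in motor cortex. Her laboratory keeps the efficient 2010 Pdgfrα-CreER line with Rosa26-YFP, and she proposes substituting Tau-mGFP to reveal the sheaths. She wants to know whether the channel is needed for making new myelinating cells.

**1. What should she expect from the proposed cross?**

She should expect GFP across motor cortex and corpus callosum at both day 7 and day 30, with no identifiable individual OPCs or new oligodendrocytes. The specificity reported with Rosa26-YFP does not transfer. Neither the cause nor the labeled cell types are known, and limited evidence indicates that one tamoxifen dose works no better than four. The problem is known from a single colony, so a pilot must show how her own mice behave.

**2. How should she obtain cells she can trace?**

She should obtain the less efficient Pdgfrα-CreERT2 line, verifying that it is the separate 2008 transgenic. Before breeding cohorts, she pilots it with Tau-mGFP, staining for GFP and PDGFRα on days 7 and 30. Lineage cells should stand apart, and same-genotype littermates given vehicle should be nearly blank. If those controls also show widespread GFP, reducing tamoxifen cannot help.

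In the main experiment, she sorts GFP-positive cells by PDGFRα staining and morphology. She checks that the labeled fraction of OPCs matches between genotypes, then compares fates and internodes.

**3. Would finding no difference show that the channel is dispensable?**

It would not, because incomplete deletion can dilute an effect. With tamoxifen gavaged at 300 mg/kg daily for four days, she can expect deletion in about half of OPCs, versus about 90% with the efficient line. That guide rests on one gene, so she measures channel deletion independently of GFP.

She also needs efficient-driver mice without Tau-mGFP. Beginning 7 days after the first tamoxifen dose, they drink water containing 0.2 mg/mL EdU for 24 days. After confirming that nearly all OPCs contain EdU, she compares densities of EdU-positive, CC1-positive cells. Her internode results will still reflect partial deletion, but she should settle the question of cell production with this second cohort.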